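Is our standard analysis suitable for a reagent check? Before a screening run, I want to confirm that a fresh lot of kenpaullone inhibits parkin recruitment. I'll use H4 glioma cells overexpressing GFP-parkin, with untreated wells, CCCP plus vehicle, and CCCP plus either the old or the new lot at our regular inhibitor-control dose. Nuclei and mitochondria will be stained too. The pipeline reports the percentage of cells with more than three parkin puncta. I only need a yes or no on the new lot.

Yes, it is suitable. Counting runs into trouble in SH-SY5Y cells overexpressing tagged parkin, where the mean number of puncta can overlook partial inhibition, in all likelihood because one or two large clusters dwindle without vanishing. You are using H4 cells, and in that line the percentage of cells with more than three puncta detects kenpaullone. Your line, compound and score already match.

Run it in the ordinary way.

1. Seed replicate wells for all four conditions at the same density, spreading them across the plate so that no condition sits only at an edge.

2. Prepare both lots at the same concentration and match the solvent in every well. Keep your normal CCCP dose and timing.

3. Acquire all wells with identical settings, and glance at some overlays to see that cells and puncta are outlined properly.

4. In each well, divide the number of GFP-positive cells with four or more puncta by the total number of GFP-positive cells analysed, then multiply by 100. Use wells as the replicates within the plate.

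5. Confirm that CCCP plus vehicle raises this percentage above the untreated level and that the old lot lowers it. If either control fails, sort that out and repeat the plate before judging the new material.

6. Look at nuclear counts and the mitochondrial stain for obvious cell loss or damage, as you would with any compound.

7. Compare the new lot with CCCP plus vehicle, giving the difference and its confidence interval, and set the old lot's effect alongside it.

Very weak effects might slip past a threshold score like this, but you are asking about a known inhibitor at the dose you use as a control. Leave the pipeline as it is, and accept the new lot if it clearly lowers the percentage of positive cells, in line with the old one.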